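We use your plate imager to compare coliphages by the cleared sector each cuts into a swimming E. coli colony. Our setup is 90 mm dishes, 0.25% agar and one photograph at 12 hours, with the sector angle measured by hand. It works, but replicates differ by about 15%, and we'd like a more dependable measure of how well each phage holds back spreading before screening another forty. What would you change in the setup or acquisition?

I'd replace the single photograph with a time-lapse, and measure the clearing against how far the colony has travelled. A 12-hour angle mixes the phage's effect with that plate's swimming speed, and depends on where you draw the lines if the edges curve.

Take a frame every 10 to 15 minutes until the front reaches the wall, with fixed exposure and focus, and dark-field or oblique lighting if available. Hold the temperature steady and keep the lid slightly warm to prevent fogging. If you can't incubate while imaging, four or five gently handled time points will do. Subtract the first frame, apply one thresholding rule in Fiji or Python, and plot sector width against distance from the inoculum. For a single score, use the cleared fraction of the colony's expected area when the uninfected front reaches a set radius, say 35 mm.

Much of the scatter probably comes from the agar and spotting. Pipette 25 mL per dish on a level surface, and standardise the setting time. Use a template to place 2 µL each of cells and phage 1 cm apart, with matched culture density and phage titre. Run replicates on three separate days, each with a phage-free plate and a reference phage to normalise against.

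A 90 mm dish also shows only the start of the contest, so it can overstate lasting control. Even a straight, widening sector can close later, as unconsumed attractant draws the flanks inward, leaving a narrow infection travelling with the front. That can take around 15 cm, so try 24 cm square dishes with 200 mL of agar, inoculated near a corner and overlaid with mineral oil against drying. Follow the gap at the front for about 48 hours, and record the closure distance or that the sector was still open at the wall.

Before starting the forty, compare both sizes using three or four contrasting phages. If the rankings agree, screen in 90 mm dishes and save the large ones for finalists. Also remeasure ten old photographs blind, since automated analysis alone may remove much of that 15%.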